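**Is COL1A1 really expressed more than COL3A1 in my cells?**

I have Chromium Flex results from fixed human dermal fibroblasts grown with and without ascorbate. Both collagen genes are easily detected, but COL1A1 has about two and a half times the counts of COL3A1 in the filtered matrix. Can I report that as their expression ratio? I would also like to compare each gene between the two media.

**Accepted answer**

Open the raw probe-by-barcode matrix and compare the mean counts of each collagen's probes. Use called cells from both media together, and leave the zeros in. Even for abundant genes, one Flex probe can yield hundreds of times more than another. If COL3A1 relies on one probe while COL1A1 has three comparable ones, that alone could account for your ratio.

Next, keep probes whose mean is at least 0.2 times the best for their gene. Apply that list to every sample, calculate retained counts / number of retained probes for each gene in each cell, and normalize. Verify that the top probes give the pattern you expect in fibroblasts and that rejected ones aren't marking a small subpopulation.

Compare the resulting ratio with your original, also trying 0.1 and 0.3 as cutoffs. This is a heuristic without demonstrated gains in accuracy, so neither version gives a true molecular ratio.

For the same gene between media, ordinary sums are usually fine, because constant probe efficiency largely cancels.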